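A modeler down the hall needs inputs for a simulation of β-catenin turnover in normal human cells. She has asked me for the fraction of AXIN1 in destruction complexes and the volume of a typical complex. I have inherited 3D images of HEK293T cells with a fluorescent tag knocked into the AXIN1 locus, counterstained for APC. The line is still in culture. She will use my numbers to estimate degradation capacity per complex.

Before exporting any volumes, I have to ask whether these objects would exist in a normal cell. The knock-in avoids overexpression, but it leaves the adenoviral E1B-55k of HEK293 derivatives in place. That protein packs endogenous AXIN1, APC, DVL2 and tankyrase into what is typically a lone 1–4 µm aggregate beside the nucleus. If I call that a complex, her model will assign the cell's degradation to one huge compartment. Nobody knows whether it degrades β-catenin at all.

The most important decision is to get her inputs from an unrelated line with intact WNT signaling and no E1B-55k. Even perfect masking would leave our cytoplasmic AXIN1 pool short of whatever is sequestered.

To learn what the knock-in can still contribute, I will do the following.

1. I will stain fresh cells for E1B-55k and APC, with directly conjugated antibodies if necessary. Engineered lines look different from lab to lab, so ours needs its own body count. Perinuclear AXIN1 can also occur without E1B-55k, so position cannot decide this.
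2. I will set the marker cutoff on E1B-55k-negative cells, segment whole volumes and fill the shells, padding them according to resolution and channel misregistration. I must tell her that this procedure is unbenchmarked.
3. I will tabulate overlapping AXIN1/APC objects separately, whatever their size, and exclude them before tuning detection of dim foci.
4. I will run a control siRNA and two independent ones against E1B-55k, blotting at roughly 72 hours and masking residual rods too. Adding γ-tubulin will show whether any bodies are centrosomal and whether those outlast depletion.
5. I will measure aggregate, focal and diffuse AXIN1 in at least 100 cells per condition and compare the pattern with the unrelated line.

She should receive the small foci as candidates only. Complexes may be too small to resolve, so she cannot treat diffuse AXIN1 as necessarily unassembled.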